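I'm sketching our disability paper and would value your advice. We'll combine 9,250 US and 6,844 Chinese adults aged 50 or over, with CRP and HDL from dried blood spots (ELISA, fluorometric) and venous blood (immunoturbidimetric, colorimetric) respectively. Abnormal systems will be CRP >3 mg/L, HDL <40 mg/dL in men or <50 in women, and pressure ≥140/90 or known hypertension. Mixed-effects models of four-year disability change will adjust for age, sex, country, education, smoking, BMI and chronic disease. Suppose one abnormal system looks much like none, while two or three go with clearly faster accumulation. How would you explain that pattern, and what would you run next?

I'd read it as cumulative physiological burden: people can compensate for one disturbed system, while several together erode their reserve. Next I'd test whether the pattern really departs from a linear trend, and compare the specific combinations.

One abnormality is often just treated hypertension or a passing rise in CRP, whereas two or three more probably reflect sustained vascular and metabolic trouble. I do wonder about pooling blood spots with venous samples, since the same cutoffs may classify people differently. But to manufacture this pattern, the count would have to stand in for country, and you already adjust disability change for country (through country by time, if you model repeated scores). Within each cohort everyone shares an assay, so the remaining errors should mostly blur the association. I'd keep the pooled analysis and show country-specific estimates as replication.

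The combinations will tell you whether one pairing, say CRP with low HDL, carries the result. I'd then repeat the model in people free of disability at baseline, to see whether the burden precedes the decline.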